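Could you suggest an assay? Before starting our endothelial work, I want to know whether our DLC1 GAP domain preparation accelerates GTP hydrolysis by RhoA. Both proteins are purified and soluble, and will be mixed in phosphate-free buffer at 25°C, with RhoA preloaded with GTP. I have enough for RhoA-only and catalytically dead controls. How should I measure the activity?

RhoA hydrolyses GTP unaided, but your RhoA-only control accounts for that.

A subtler question is whether one overall reading could hide a confined effect, as a plant's combined disease score hides reduced yellowing when leaf curling persists. That requires components that respond differently. Primary endothelial cells have them: DLC1 can block thrombin-induced Rho activation at the basal membrane without lowering total RhoA-GTP, which is why that pool needs TIRF imaging of a relocation sensor such as dT-2xrGBD. Your proteins share one mixed solution, where every RhoA molecule is equally exposed to the GAP.

Use an ordinary bulk phosphate-release assay. Remove free GTP, keep the RhoA concentration constant, and follow phosphate over time at several GAP concentrations. Compare initial rates with both controls. If the rate climbs with the wild-type protein alone, your preparation is active.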